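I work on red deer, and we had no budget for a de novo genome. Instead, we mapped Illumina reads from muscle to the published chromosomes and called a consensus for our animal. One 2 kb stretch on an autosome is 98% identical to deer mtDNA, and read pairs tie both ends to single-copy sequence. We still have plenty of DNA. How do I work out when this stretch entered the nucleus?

First establish that those bases belong to the chromosome. Muscle yields abundant mitochondrial reads, which can map inside an insertion and outvote the nuclear ones. Your read pairs vouch only for its ends. A copy that is really 90% identical could thus appear at 98% and come out around five times too young. This is only a possibility for your locus until you test it.

Pull the interval between your flanks from the published reference and from independent de novo assemblies of red deer and relatives. Other mapped consensuses could repeat your error. Align every version to the same mitogenome, written out twice end to end, and compare the percentages. If yours stands several points clear, amplify across the insertion with primers in the nuclear flanks and sequence the product.

Once the sequence is confirmed, drop any control region and reconstruct the clade's ancestral mitogenome. At positions that have since changed, count the proportion where your insertion retains anything other than the modern base, and multiply by the ancestor's age. This suits insertions under roughly 10 million years old. Give a range, remembering that a shared insertion predates its carriers' split.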